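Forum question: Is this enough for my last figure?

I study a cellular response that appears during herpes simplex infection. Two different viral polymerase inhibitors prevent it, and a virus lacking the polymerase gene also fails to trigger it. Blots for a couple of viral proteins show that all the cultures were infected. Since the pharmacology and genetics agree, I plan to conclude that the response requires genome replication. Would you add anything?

Best answer: All three of your interventions hit the same enzyme. Each leaves few templates and much less viral RNA, so a response driven by the amount of expression could vanish every time. Two protein bands cannot establish equal expression.

1. Most importantly, obtain an HSV-1 ICP4 mutant. It stalls before replication yet overproduces immediate-early transcripts, and can leave more viral RNA than a polymerase null. Run it beside mock, its parent, and your existing conditions. A mutant with no immediate-early expression tests whether entry suffices, while ICP0, ICP22, and ICP27 mutants test individual regulators.

2. Measure genome amplification, viral gene classes, and your response throughout. If the readout is a stable RNA such as tRNA, score precursors separately.

3. Measure total viral RNA, including in drug-treated samples. Add spike-ins to equal RNA masses before ribosomal depletion, confirm steady rRNA, and calculate viral reads divided by spike-in reads, times one million. Unequal host shutoff distorts library-size normalization.

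4. Tabulate what each infection accomplishes. A single nonreplicating virus that triggers the response disproves a strict requirement, however many inhibitors agree. Verify it by genome qPCR and a second response assay. If all nonreplicating conditions fail, your claim is plausible but stays confounded unless some reach the RNA levels of inducing infections.

5. To ask whether particular transcripts matter, list those higher in every inducing infection than in the polymerase null, and compare existing deletion mutants with their parents. Nonsense alleles will not do, since they retain the RNA. If no candidate is needed and the response follows total viral RNA, adopt amount as a working hypothesis.

That last inference is only correlational. Redundant viral products or a route peculiar to the mutant could also explain it, and replication might still contribute in ordinary infection.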